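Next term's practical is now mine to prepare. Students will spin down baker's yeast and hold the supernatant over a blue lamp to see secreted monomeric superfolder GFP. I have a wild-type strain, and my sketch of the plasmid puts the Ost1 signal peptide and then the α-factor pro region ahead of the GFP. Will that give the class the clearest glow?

The glow in a supernatant comes from GFP that has entered the endoplasmic reticulum and then avoided being sent to the vacuole. The pro region is useful mainly at the entry step, but with Ost1 the protein gets in regardless. Perhaps Ost1 starts import during translation, or perhaps it makes more effective contact with the channel. Further along, Vps10 pulls some GFP into the vacuole, and my sketched version loses proportionally more. It secretes less than Ost1 alone, so I'm crossing out the pro region.

What works best in one lab doesn't always in another, so before term I'll grow a few copy-matched clones each of the shortened design, my original and the full α-factor leader. I'll blot cells and medium for quantity and band size, then look under the microscope. If the vacuoles are green, removing Vps10 domain 1 should a little more than double the output of the shortened design.

The students get Ost1 joined directly to GFP, unless my rehearsal turns up a better secretor.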